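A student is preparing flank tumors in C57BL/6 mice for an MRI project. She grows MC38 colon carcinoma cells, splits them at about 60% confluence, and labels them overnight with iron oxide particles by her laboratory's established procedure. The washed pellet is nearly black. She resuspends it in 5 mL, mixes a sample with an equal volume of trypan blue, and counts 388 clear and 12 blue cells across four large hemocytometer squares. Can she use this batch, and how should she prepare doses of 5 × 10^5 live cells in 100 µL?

A tumor's starting size depends on how many living cells are delivered and how readily they grow. Dye exclusion measures only the first, so begin by asking whether anything casts doubt on the second.

In B16F10 melanoma, a black pellet would do so. Those cells accumulate melanin when crowded, and the darkening accompanies weaker tumor formation even at high viability. Such a culture should be replaced. These cells, however, are MC38, which make no melanin. Their color is expected from the iron label, and the ordinary calculation applies.

1. Cells with damaged membranes admit the dye, so viability is clear cells divided by all cells. Here, 388/400 = 97%, which is acceptable.
2. Each large square covers 1 mm² at a depth of 0.1 mm, so it holds 10^-4 mL. The mean live count is 388/4 = 97 per square, giving 9.7 × 10^5 cells per mL in the chamber.
3. Adding dye halved the concentration. The original suspension therefore holds 2 × 9.7 × 10^5 = 1.94 × 10^6 live cells per mL.
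4. Multiplying by 5 mL gives a total of 9.7 × 10^6 live cells.
5. The required concentration is the dose divided by its volume, or 5 × 10^5/0.1 mL = 5 × 10^6 per mL.
6. The final volume is the total divided by that concentration, which comes to 1.94 mL.

Combining these steps gives:

Final volume = mean live count × dilution factor × 10^4 × suspension volume / target concentration.

She should spin the cells down, bring them to 1.94 mL in her usual injection buffer, and keep them cold. That is nominally 19 doses, although syringe losses will leave a few fewer. She can then mix gently and inject promptly as planned. Nothing here calls for a new thaw.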